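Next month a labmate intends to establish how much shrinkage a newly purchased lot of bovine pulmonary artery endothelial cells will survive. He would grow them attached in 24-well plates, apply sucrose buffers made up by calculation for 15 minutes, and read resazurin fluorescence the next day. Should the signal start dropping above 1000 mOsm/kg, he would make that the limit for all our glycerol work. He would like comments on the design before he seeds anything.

Readings of this sort come from shrinking cells, washing them and measuring the metabolism of those left behind. They therefore reflect the solution and handling as well as the volume change. In adherent cells of this very type, 15 minutes in sucrose leaves fewer viable cells than NaCl at equal calculated osmolality. The reason is unknown, and labs report differing outcomes, so he should establish the size and direction of any gap in his lot before treating one curve as its tolerance.

He can start with one plate.

1. Dissolve sucrose and NaCl separately in isotonic HEPES-buffered saline with calcium and magnesium, aiming for his proposed 1000 mOsm/kg and for 1500. For the higher level, begin with about 375 g sucrose or 38 g NaCl per kilogram of water in the buffer. Match each pair on an osmometer that covers this range.

2. Record baseline resazurin fluorescence in replicate wells and remove the dye.

3. Apply sucrose, NaCl or isotonic buffer for 15 minutes, then restore isotonic buffer, washing every well the same way. Take images before and after, as missing cells and dead cells both reduce fluorescence.

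4. Read again after 24 hours of culture. Calculate yield as (final/initial signal for the well) divided by (final/initial signal for the isotonic controls).

5. With matching yields, he can use sucrose alone across that range, provided he keeps measuring osmolality. With unequal yields and bare patches, the first thing to try is a repeat with gentler exchanges.

6. If either solute still does worse, extend both from 500 to 4000 mOsm/kg at intervals of 500.

7. Choose a limit short of any appreciable drop. Dividing isotonic osmolality by it estimates how much of the shrinkable cell volume must remain, so 300/1000 would mean 30%.

Where the solutes disagree, he should let the more damaging one set the limit, then confirm it through complete glycerol loading and removal before the group adopts it.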